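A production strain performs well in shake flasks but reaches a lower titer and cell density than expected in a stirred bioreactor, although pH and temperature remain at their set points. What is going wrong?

The likeliest problem is a mismatch between carbon supply and oxygen transfer. As the culture gets denser, oxygen shortage or excess sugar drives it to make acetate (in E. coli) or ethanol (in yeast), costing both biomass and product. Good pH control can hide this by neutralizing the acid.

Start with the dissolved oxygen (DO) and base logs, and measure sugar and byproducts around the time growth slowed. Then work through the causes in this order.

- Oxygen limitation shows as DO below about 20%, or a stirrer stuck at maximum. Check the probe calibration and hold 30% using agitation, airflow and then oxygen enrichment.
- Overfeeding gives byproducts despite adequate DO, often with heavy base use. Start with 10 to 20 g/L glucose, then feed for a growth rate around 0.1 to 0.15 per hour.
- Nutrient depletion makes DO rise as growth stops. If sugar is gone, increase the feed. If it remains, check nitrogen, phosphate, magnesium and trace metals, since flask recipes rarely support high densities.
- Production burden or toxicity is likely if growth slows after induction or at a consistent titer. Induce later and more gently, feed toxic substrates gradually, or remove product as it forms.
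- Nonproducing cells can take over during the extra generations, although this usually lowers titer more than density. Compare counts on selective and nonselective plates, and shorten the seed train.

If the logs don't settle it, transfer some broth into a shake flask just after inoculating the next run. If that flask also does badly, look at the seed or the medium, including how it was sterilized. If it does well, the reactor conditions are responsible. Shear is mainly worth pursuing for animal cells or filamentous organisms.

As a fallback, run a simple batch with the exact flask medium and induction conditions, then introduce feeding once you have matched the flask titer.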